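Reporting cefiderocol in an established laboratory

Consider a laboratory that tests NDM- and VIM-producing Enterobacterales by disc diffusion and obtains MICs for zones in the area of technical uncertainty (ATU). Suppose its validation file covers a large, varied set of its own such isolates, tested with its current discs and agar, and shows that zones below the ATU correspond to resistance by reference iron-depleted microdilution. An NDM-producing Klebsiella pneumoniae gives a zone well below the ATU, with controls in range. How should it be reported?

The isolate should be reported as resistant.

Small cefiderocol zones need confirmation when their meaning has not been established for the organisms and materials in use. Among NDM- and VIM-producing Enterobacterales tested with Liofilchem discs on bioMérieux agar, for example, most isolates below the ATU are susceptible by commercial microdilution. A laboratory that simply assumes such zones mean resistance can report much less susceptibility than MIC testing would show.

This laboratory has no need to assume. Its validation addresses the same zone range, the same group of organisms and the same discs and agar, and its comparator is the reference method. The present isolate falls within that scope, and the day's controls are acceptable.

The usual rules therefore apply. Clearly susceptible zones are reported as susceptible, ATU zones are resolved by MIC, and smaller zones are reported as resistant. The scientist records the diameter, releases this result without another test, and counts the isolate as resistant in the antibiogram.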